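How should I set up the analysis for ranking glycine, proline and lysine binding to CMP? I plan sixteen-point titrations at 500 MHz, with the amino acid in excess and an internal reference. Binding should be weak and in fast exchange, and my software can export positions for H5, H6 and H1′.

Exporting a peak means choosing one yardstick among several, and a result can be highly reproducible on one yardstick without holding on the next. Neuroscientists find this when pairing network layers with auditory brain regions: new listeners reproduce the pairing, but a new metric changes it.

Your three protons can likewise yield different affinity orders. A tight H6 fit could therefore persuade you of a difference that H5 would reverse.

Export all three and fit them separately first. Be wary of small or almost linear shifts, which often account for extreme Kd values. Provided the large, saturating shifts are consistent, rank using one global Kd per amino acid, with the individual estimates alongside. If they aren't, list apparent values by proton. Rerun the ranking three times, leaving out a different proton each time, and call any reversal probe-dependent. Global fitting isn't validated for amino acid–nucleotide pairs, so back up important orders with another method.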